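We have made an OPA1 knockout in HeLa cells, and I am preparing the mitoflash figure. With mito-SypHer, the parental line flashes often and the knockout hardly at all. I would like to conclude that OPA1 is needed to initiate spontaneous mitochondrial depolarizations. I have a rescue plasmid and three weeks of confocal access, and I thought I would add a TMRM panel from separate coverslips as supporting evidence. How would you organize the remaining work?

Make TMRM your event detector, and record it in the same cells as SypHer. A flash is the matrix pH response to a transient depolarization. Your knockout could be depolarizing as often as ever without responding, and separate coverslips cannot show which drops produced flashes.

1. Load parental, knockout and rescued cells with 4 nM TMRM to start. Confirm that each line has polarized mitochondria, enough dye signal to reveal a drop, and enough SypHer range to reveal a rise.

2. At 37°C, image SypHer at 488 nm and TMRM at 561 nm concurrently, at least once a second.

3. Search only the TMRM channel for abrupt losses that recover. There is no universal threshold, so derive yours from baseline noise. Count a synchronously dimming region once, then use SypHer to exclude focus shifts.

4. Measure SypHer in each of those regions. An event is coupled if the signal rises above noise within about a frame of the drop. Expect a peak near two seconds and a duration near eight. Potential may recover later, so match onsets only.

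5. For each cell, compute depolarizations per minute and coupled events divided by all depolarizations. An eventless cell has zero frequency and undefined coupling. Gather about 60–200 depolarizations per line over three or more experiments.

6. Plot the two measures separately. Fewer depolarizations would support your initiation claim. Normal frequency with low coupling would instead point to a missing pH response.

7. Evaluate rescue on both measures, allowing for partial recovery. Check cell health, because apoptotic stress reduces coupling even before cytochrome c release.

Low coupling would not identify a mechanism or establish that defective fusion is responsible, since cells without mitofusins still flash. Other groups' findings are also mixed, so confirm that your untreated parental cells couple at around 90% or better before interpreting the knockout.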